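A measurement that pools several contributions overstates any one that it is taken to represent.

A cell's weight gain, for instance, is read as biosynthesis. Early in division, though, swelling can add mass, possibly as ions, so the cell appears to be building material faster than it is.

Likewise, phosphate crossing mouse gut at low millimolar levels is read as seepage between cells. Carriers move some of it through the cells, so the seepage is overestimated.

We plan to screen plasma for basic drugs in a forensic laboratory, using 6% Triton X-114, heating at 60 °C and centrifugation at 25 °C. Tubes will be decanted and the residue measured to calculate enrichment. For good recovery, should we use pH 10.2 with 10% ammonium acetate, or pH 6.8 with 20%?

The residue is another pooled quantity, open to anything that fails to pour out.

- The total is residue volume, like weight gain or flux.
- The target is surfactant phase, like biosynthesis or seepage.
- The addition is aqueous liquid, like swelling or carrier transport.

Any such addition makes the extract seem larger and the enrichment smaller.

In this system, 20–30% ammonium acetate can put a second aqueous layer beneath the surfactant, where decanting misses it. Choose pH 10.2 with 10%, which favours extraction of basic drugs and separates cleanly, and confirm two layers in a pilot. If you must use 20%, decant the upper layer and slowly withdraw the lower by microsyringe before measuring or diluting.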